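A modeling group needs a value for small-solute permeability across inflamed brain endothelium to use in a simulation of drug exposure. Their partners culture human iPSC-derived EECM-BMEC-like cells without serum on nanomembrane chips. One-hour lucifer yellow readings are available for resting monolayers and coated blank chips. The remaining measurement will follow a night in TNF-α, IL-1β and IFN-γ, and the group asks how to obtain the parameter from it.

Begin with what reaches the collecting channel. Concentration Ct in volume V represents an amount Ct·V. Dividing by input concentration, time and area gives Ps = Ct·V/(Ci·t·A). Cells and membrane resist passage in series, so 1/Pe = 1/Ps − 1/Pm, where Pm is the blank's permeability.

That correction assumes continuous coverage. If a fraction f is bare, then approximately Ps = f·Pm + (1 − f)·Pc, where Pc describes the covered regions. The calculated Pe then partly measures missing cells, and dye alone cannot separate the contributions.

The dose must therefore keep f near zero, which customary ng/ml doses are unlikely to do. Overnight, roughly 10 pg/ml of each cytokine activates these cells, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml removes cells.

Those thresholds come from a single line, so test 0, 1, 10, 25, 50 and 100 pg/ml. Survey each whole membrane live before adding dye, then check nuclear counts and ICAM-1 against same-day controls. Give the modelers Pe from an activating dose that preserves coverage, and report every damaged chip.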